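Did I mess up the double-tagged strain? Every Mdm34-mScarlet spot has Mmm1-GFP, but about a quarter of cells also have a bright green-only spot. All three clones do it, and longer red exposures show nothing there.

Probably not. C-terminally tagged Mmm1 can form extra spots that lack the other ERMES subunits and lie away from mitochondria, and a quarter of cells fits that well. Mmm1 is anchored in the ER, so it can collect there without Mdm34. Whether these spots reflect aggregation, stress or another job of Mmm1 is unknown. Three clones agreeing, with every red spot also green, also argues against a construction mistake. A less likely candidate is vacuolar signal, either GFP left over from degraded fusion protein or autofluorescence, especially in an ade2 background.

The quickest test is to image the untagged parent, the Mmm1-GFP single and the double side by side, in log phase with identical settings. If the untagged cells have the spot, it's autofluorescence, and fresh cultures with extra adenine should help. If it first appears in the single, as I'd expect, it comes from the Mmm1 fusion. If only the double has it, the two tags are probably interfering with each other.

In the same session, stain vacuoles with CMAC and mitochondria with a far-red MitoTracker, which you'll need to recognize stray spots in the single. A spot inside the vacuole, plus free GFP on a western, points to turnover and can simply be excluded. One at the cortex or nuclear rim, away from mitochondria, fits an ER cluster.

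If you need a strain without these clusters, pair Mdm34 with tagged Mdm12. Use a monomeric protein such as mNeonGreen or GFP carrying A206K, with a flexible linker. Check your plasmid map first, because the GFP(S65T) in many classic tagging cassettes lacks that mutation. Retagging Mmm1 may not help, as the spots aren't specific to one tag. If the tag combination is the problem, swap the colours.

Meanwhile, if the mitochondria are tubular and growth on glycerol matches the parent, the strain is usable for most purposes. Count only spots with both colours as ERMES and report the green-only frequency. Detect spots in the red channel first, so the bright extras don't skew your thresholds.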